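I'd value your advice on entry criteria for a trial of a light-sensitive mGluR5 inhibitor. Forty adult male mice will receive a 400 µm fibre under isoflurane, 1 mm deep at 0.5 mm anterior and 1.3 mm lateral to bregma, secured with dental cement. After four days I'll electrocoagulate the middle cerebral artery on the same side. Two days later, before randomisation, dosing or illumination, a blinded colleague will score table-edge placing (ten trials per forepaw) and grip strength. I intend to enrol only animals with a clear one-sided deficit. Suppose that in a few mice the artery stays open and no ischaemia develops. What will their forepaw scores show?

The score begins with touch and limb position signals, passes through the opposite sensorimotor cortex, and ends as a paw reaching the table. Without ischaemia, something else would have to interrupt that route, and the first candidate is your fibre, which sits in or beside the forelimb motor area. Any impairment it caused would appear in the same paw as a stroke deficit.

However, a 400 µm fibre inserted 1 mm displaces only about 0.13 cubic millimetres. Its footprint is about 0.13 square millimetres, within a forelimb territory of roughly several square millimetres. Even allowing for a rim of gliosis, most of that cortex and its descending output remain, and six days allow much of the swelling to settle. Consistent placing failure would probably need a considerably larger injury, such as a haemorrhage, infection or compression under the cement. That could happen in an occasional mouse, but it should not be the usual result.

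The second opportunity is the artery surgery, since drilling and coagulation can injure cortex even when the vessel stays open. With the usual distal approach, that injury is small and well lateral to the forelimb area. Soreness and reduced feeding may lower grip strength at two days, but should affect both paws, so little of that effect survives a comparison between sides. At the final scoring step, one or two stray misses would fall short of a clear deficit.

I would therefore expect these mice to place normally or nearly so, roughly nine or ten times out of ten with each paw, with approximately symmetrical grip. Your criterion should exclude them. Fix the threshold beforehand, for example at least four fewer successful placements on the side opposite the surgery, and use grip as supporting evidence. Some mice with small genuine infarcts may also be excluded, so allow for that among your forty.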